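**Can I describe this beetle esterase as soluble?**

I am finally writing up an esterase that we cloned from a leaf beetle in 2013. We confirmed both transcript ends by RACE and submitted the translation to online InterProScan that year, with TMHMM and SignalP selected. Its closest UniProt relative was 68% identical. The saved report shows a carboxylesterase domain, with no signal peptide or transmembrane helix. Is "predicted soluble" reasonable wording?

**Best answer:** Yes. Reports of that age need retesting when the query was identical to a UniProt entry, because the service could then drop transmembrane predictions, apparently by returning stored matches without the licensed tools. Even one differing residue was enough to bring the predictions back.

Your nearest match was only 68% identical, so there was no stored result to retrieve, and the selected predictors would have run on your sequence. You have also established that it is complete. Take the negative at face value, write "predicted soluble", and give the programs and date in your methods.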